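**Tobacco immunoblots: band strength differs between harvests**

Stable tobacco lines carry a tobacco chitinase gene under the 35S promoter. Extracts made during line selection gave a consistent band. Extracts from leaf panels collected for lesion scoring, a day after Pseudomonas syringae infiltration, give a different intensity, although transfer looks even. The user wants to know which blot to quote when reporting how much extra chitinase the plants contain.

**Cause:** A band reflects synthesis and turnover at harvest, and infection can alter both. Product from a 35S construct may decrease, persist or increase within about a day. Native chitinase can be induced as well, so wild type may catch up in transcript. The selection blot may therefore exaggerate or underestimate the difference.

**Remedy:**

1. Sample the infiltrated panels whenever lesions are scored, and also at 14 to 20 hours.
2. Include wild type and two or more independent lines, each untreated, mock-treated and infected, with matched harvest times.
3. Quantify protein on unsaturated blots and transcript by RT-qPCR, detecting native plus transgenic products. Use references validated under infection, avoiding 35S reporters.
4. Quote infected transgenic divided by infected wild type as overexpression, for that tissue and time only.
5. Report infected transgenic divided by mock transgenic as retention.

**Caution:** Declines are sparsely documented, and findings vary among laboratories without a known explanation. Let your own mocks establish whether infection shifted the band at all.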